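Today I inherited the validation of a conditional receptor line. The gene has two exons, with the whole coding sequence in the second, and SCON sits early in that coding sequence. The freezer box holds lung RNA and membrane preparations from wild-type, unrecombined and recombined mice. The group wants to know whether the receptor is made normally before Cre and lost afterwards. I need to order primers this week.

Most people would start with RT-PCR across the insert, a routine expression assay and a protein measurement. Is there a reason to do more here?

The case that worries me is a cassette in an internal exon. Its donor can bypass the remainder of that exon and join the next, partly before Cre and almost completely afterwards at a susceptible locus. I would then measure the bypassed segment's junction and check the frame. But our cassette is in the final exon. The gene offers no later acceptor, so the routine approach stands.

I will pair an exon 1 primer with one beyond the insertion and sequence the products. Correct splicing should give the wild-type size, while the recombined remnant adds 55 bases. I will express qPCR as 100 × 2^(−ΔΔCt) percent of wild type. Stops in a final exon usually escape nonsense-mediated decay, so surviving RNA will not alarm me, and protein will decide the knockout question. Artificial introns have not proved harmless in every lab, so I will also compare unrecombined protein with wild type.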